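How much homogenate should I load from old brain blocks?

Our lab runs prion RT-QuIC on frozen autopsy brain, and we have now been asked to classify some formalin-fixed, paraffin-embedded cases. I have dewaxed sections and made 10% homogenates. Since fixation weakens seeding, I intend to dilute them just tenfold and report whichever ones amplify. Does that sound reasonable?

You could end up labeling unaffected brains positive. Dewaxed tissue usually amplifies at 10⁻² to 10⁻³, but in some laboratories the negatives do too.

Exclude microtome carry-over first: trim each block with a new blade, then sample with another. Recut suspect samples that way, because random reactions may fade on repetition while transferred prions can keep reacting.

Next, titrate known positives, including weak ones, beside dozens of identically processed negatives. Make every call at the one dilution that separates them best, starting with 10⁻⁴ tissue, which is your homogenate diluted 1:1,000.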